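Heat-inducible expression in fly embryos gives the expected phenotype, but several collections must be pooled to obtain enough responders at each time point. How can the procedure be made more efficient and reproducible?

The best bet is tighter staging, because often only embryos within a brief sensitive window respond. Uneven heating and genotype are the next suspects.

1. Synchronize laying. Use well-yeasted cages of flies three to seven days old, discard a one-hour prelay to clear retained eggs, then collect for 30 minutes and age at 25 °C. For early stages, select by morphology under halocarbon oil.
2. Standardize heating. Immerse a thin layer of embryos in a mesh basket in buffer prewarmed to 37 °C, then return them to 25 °C buffer. Agar plates in air warm slowly. Compare 10, 20 and 30 minutes, choosing the shortest effective shock.
3. Check the cross. One heterozygous parent gives only half the embryos the transgene, so use homozygotes or score against a fluorescent balancer.

To distinguish these, fix a sample about 30 minutes after shocking and stain for the product and DNA. Mixed ages indicate staging, patchy or variable expression suggests heating, and a consistent negative fraction suggests genotype. Embryos induce poorly before blastoderm, so very early windows may need maternal expression or injection.

If the response remains low, try two transgene copies or run larger cages in parallel. Fixed embryos can be banked in methanol at −20 °C, but record responders per collection and include shocked nontransgenic controls so pooling doesn't hide variation.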